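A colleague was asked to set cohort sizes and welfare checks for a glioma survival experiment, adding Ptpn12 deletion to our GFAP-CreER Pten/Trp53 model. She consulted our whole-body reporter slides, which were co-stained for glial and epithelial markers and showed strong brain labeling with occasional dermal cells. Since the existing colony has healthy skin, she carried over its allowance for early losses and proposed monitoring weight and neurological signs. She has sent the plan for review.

The allowance for losses is unsupported until we know what those dermal cells are. GFAP-CreER can reach a small share of skin endothelium, which these stains cannot identify. Pten/Trp53 loss can leave that lineage silent, while also removing Ptpn12 can give nearly all mice angiosarcoma. Animals might need euthanasia before developing glioma, and a few spares would not rescue the experiment.

Before fixing numbers, add CD31 to the survey, using reporter mice induced on the planned schedule and uninduced controls. Prioritize head, extremity and perianal skin, and include mediastinum. Select vessels by CD31, then look for reporter, confirming with ERG in confocal stacks and separating lymphatics with PROX1. Record the labeled fraction of endothelium per site. A blank count of about 3,000 cells, drawn from several sections and mice, puts the 95% upper bound near 0.1%.

If vessels are labeled, add checks for dark skin lesions and run a small pilot before sizing the cohort. The concern rests on one transgenic line, and labeling alone cannot forecast our losses.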